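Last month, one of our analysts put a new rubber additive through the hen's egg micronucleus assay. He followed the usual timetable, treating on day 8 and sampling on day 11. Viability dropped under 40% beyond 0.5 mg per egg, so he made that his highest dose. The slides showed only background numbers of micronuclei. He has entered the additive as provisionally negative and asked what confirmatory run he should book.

Most people would try dosing on days 8, 9 and 10 to fit more additive into each egg. That can increase the total delivered, but it has no record of better detection and can still miss a genotoxin.

Wanting a higher dose is sensible, however. When deaths restrict a day-8 test to less than 1 mg per egg, the amount needed to induce micronuclei may be out of reach. He should book one treatment on day 9, when embryos sometimes bear twice or even ten times as much.

The essential step is to determine the ceiling again, exploring beyond 5 mg per egg if solubility allows. Merely shifting his existing doses by a day would waste the opportunity. He should then test at least three levels up to the new 40% viability limit, with solvent and positive controls, and score six live eggs per group on day 11 at 1,000 erythrocytes apiece.

This remedy is only lightly validated and should not displace our day-8 screen. Until it is done, though, his entry should read "inconclusive".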